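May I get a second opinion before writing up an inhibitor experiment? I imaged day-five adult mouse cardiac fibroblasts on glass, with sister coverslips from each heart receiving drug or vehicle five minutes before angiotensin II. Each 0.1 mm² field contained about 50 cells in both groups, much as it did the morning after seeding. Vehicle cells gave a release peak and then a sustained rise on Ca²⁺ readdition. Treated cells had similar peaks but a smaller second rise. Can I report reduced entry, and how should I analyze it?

Yes, the usual analysis applies. These fibroblasts can lose entry when days of sparse growth leave them myofibroblast-like, but yours grew at about 500 cells/mm², above the rough working target of 300. Both groups are equally dense, and your controls retain entry.

For each cell, subtract the signal just before Ca²⁺ readdition from the subsequent plateau. Average by heart and treatment, then make a paired comparison with hearts as replicates. Report the difference and its confidence interval alongside the release peaks. Your plating needs no change.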